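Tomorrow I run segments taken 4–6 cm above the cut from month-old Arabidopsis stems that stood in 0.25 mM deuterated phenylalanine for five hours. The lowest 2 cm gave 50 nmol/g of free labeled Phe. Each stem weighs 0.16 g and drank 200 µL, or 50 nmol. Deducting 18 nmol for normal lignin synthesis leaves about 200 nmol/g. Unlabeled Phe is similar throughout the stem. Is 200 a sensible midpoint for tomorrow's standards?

Center them near 2.5 nmol/g, one-twentieth of your basal value, and span about 0.1–100. The lignifying base appears to intercept incoming Phe, so free label drops roughly 20–30-fold beyond the first 2 cm, however uniform the unlabeled pool is.

Your budget treats all untraced label as free Phe. It also uses a normal lignification rate, although supplying Phe seems to raise that rate. Together these assumptions could put you a hundredfold too high. The gradient is not established for every dose and duration, so inject one upper extract first and adjust.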